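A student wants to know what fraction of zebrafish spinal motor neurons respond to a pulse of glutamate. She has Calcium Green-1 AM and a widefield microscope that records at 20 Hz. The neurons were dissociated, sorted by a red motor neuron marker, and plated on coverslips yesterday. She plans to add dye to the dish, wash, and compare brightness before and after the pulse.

Begin with what produces the signal. A soma's measured brightness is approximately B + cg, where B is background, c reflects the amount of trapped dye, and g depends on calcium. Subtracting B gives F = cg. If c stays constant, (F − F0)/F0 equals (g − g0)/g0, so differences in loading cancel. Nothing in this ratio identifies the cell, and identity must therefore come from the preparation.

In a whole larva, motor neurons lie among interneurons, and dye applied to the cord could enter either. There, one removes only skin and soaks intact muscle for an hour, so that uptake, probably through motor axons, selects the cells.

These neurons, however, are already sorted and lie exposed on glass. Sorting has established their identity, and there is no peripheral route to preserve. Her ordinary bath loading is right.

She should load, wash, and allow time for the ester to be cleaved. She can then average about ten resting frames for F0 and count cells whose ΔF/F clearly exceeds their response to a saline pulse.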